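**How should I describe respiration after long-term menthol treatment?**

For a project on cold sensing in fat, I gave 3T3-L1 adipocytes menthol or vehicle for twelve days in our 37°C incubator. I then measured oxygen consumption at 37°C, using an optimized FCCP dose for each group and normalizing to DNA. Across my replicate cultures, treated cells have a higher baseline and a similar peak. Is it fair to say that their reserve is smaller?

Most people would just subtract basal from maximal respiration, and here that is right. Equal peaks become suspect when adipocytes have spent days at a cooler temperature, such as 31°C, and are then assayed at 37°C, where extra capacity can be obscured. Menthol activates cold receptors without chilling the culture, and your cells stayed at 37°C throughout.

Correct both rates for rotenone/antimycin-resistant consumption, take the difference, and test it across biological replicates. If it is lower with menthol, describe a smaller reserve due to increased basal respiration, with no detectable change in maximum.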